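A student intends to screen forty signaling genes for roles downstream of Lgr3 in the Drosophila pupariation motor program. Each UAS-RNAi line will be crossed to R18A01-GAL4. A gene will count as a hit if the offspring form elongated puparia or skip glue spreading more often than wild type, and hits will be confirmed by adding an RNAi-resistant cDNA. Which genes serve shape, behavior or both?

**Why might many genes seem to affect only glue spreading?**

Every knockdown animal carries R18A01-GAL4. This driver, built from an Lgr3 enhancer, eliminates spreading in some animals without any RNAi, yet leaves shape normal. Comparison with wild type would blame that loss on the targeted gene. The driver also remains during cDNA rescue, so a real hit could recover its shape fully and its behavior only partly.

**Which comparison reveals this before the screen begins?**

Outcross the heterozygous driver to flies with no effector, and compare offspring that inherit it with siblings that do not. Tally shape and spreading separately. Failures specific to carriers implicate the driver. The comparison works whether the cause is the added DNA or also involves the activator, a point that remains unresolved.

**What should the student do when carriers show the defect?**

The student needs an overlapping driver that is harmless alone. R48H10-GAL4 covers six of the same thoracic Lgr3-positive neurons, among other cells, and Lgr3 knockdown with it elongates puparia and abolishes spreading. Check it alone, then screen with it, using Lgr3 RNAi as the positive control and omitting R18A01 entirely.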